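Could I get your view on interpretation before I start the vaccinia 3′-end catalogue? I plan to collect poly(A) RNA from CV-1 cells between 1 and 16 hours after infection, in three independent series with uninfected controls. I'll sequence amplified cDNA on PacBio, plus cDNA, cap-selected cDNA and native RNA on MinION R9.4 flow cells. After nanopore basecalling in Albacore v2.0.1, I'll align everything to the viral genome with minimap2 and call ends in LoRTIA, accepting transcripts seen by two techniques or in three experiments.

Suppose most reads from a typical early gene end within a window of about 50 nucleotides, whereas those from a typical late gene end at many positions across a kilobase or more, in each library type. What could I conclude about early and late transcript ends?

If this catalogue turned out wrong despite agreement between libraries, I would first suspect a step that several of them share. Vaccinia DNA is about two-thirds A and T, so oligo(dT) priming or template switching at internal A-rich stretches could create reproducible false ends. Two cDNA techniques could agree on these, and uninfected controls would never reveal them. To explain your contrast, however, the artefact would have to generate most late ends while sparing early ones, and also appear in native RNA, where the adapter is ligated to a physical 3′ end. It could contaminate individual entries, but is very unlikely to produce the pattern.

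Degradation late in infection is another candidate, because every library inherits the same RNA. However, poly(A) capture retains the fragment carrying the original tail, so breakage mainly shortens reads at their 5′ ends. Scattering the 3′ ends would require extensive re-adenylation of fragments, which is a less economical explanation than variable end formation.

The nanopore libraries also share Albacore, whose errors can shift an aligned end by roughly a few to a few tens of nucleotides. That could broaden an early cluster, but it cannot create a kilobase spread, and PacBio shows the same result independently.

You could therefore conclude that polyadenylated early transcripts typically have fairly well-defined 3′ ends, whereas late transcripts have highly heterogeneous ones. This fits early termination a few tens of nucleotides downstream of UUUUUNU, a signal that the late machinery ignores, although your data would not distinguish termination from cleavage followed by polyadenylation. Go ahead, reporting early ends as clusters and late ends as distributions, since recurrent LoRTIA calls will capture only part of a diffuse spread. For individual sites next to genomic A runs, ask for native RNA support.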